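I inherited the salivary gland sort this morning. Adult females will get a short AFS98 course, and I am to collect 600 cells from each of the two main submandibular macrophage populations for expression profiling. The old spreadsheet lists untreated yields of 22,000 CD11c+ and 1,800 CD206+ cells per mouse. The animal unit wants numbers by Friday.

I can't trust one depletion factor for both. CD11c+ cells should plummet, but CD206+ survival differs between labs for unknown reasons. I'll pencil in 10% retention for each. Mice needed equals target × margin ÷ (baseline × retention), so the rarer cells require 600 × 1.5 ÷ 180, or five per replicate. Friday's figure stays provisional until I've counted both subsets per gland in a few treated and isotype mice on our schedule. Then I'll recalculate each, round up and take the larger, since either could run short.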